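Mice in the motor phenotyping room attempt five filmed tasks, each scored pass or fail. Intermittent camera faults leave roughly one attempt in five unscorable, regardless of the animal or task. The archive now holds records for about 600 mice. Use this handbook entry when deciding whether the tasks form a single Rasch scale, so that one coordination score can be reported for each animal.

1. Leave lost attempts blank. Inserting the likelier outcome for that mouse and task makes performance artificially predictable. Even after refitting, a valid battery can frequently fail the Q1 fit test, however random the faults.
2. Fit the scored attempts by marginal maximum likelihood, which keeps false alarms much closer to nominal.
3. If software demands every cell, draw passes with probability 1/(1 + exp(difficulty − ability)), which preserves chance variation. Do this only for mice with at least three scored tasks.
4. Repeat the procedure on simulated batteries with matching losses, because error rates are established for few designs.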